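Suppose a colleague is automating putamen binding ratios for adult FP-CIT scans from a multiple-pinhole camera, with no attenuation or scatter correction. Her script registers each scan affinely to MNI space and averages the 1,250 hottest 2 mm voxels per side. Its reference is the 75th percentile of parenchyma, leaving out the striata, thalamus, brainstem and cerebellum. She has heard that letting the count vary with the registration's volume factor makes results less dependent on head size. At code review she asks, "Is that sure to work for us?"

Yes. On this setup it reliably removes about half the dependence. As written, her script gives smaller heads higher ratios, by roughly 10% per standard deviation of the volume factor.

She should compute that factor as DET = |det(A[:3,:3])|, with A mapping native to template millimeters and containing no voxel-size scaling. Smaller heads must get larger values. She should then replace 1,250 with round(1,250 × DET^0.6). Normal ratios will drop by about a tenth, and the cutoff need not move in step, so she should rederive it and the normal limits before release.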